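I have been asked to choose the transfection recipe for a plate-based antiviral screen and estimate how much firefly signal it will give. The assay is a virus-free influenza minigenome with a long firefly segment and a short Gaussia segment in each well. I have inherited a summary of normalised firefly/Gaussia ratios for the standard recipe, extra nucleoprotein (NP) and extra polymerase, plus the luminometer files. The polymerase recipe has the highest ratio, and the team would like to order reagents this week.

These ratios come from four readings, taken with the reporters together and separately: R = (F together / G together) / (F alone / G alone), with F for firefly and G for Gaussia. R can therefore rise just because firefly alone falls. Extra polymerase without NP can do this while also dimming the mixed wells, so the top-ranked recipe might leave too little light for screening.

I will open the raw files and divide each reading by its counterpart under the standard recipe. The deciding number is firefly in the mixed wells.

I also need the missing condition, with all three polymerase plasmids and NP raised in proportion. NP that is adequate now may become inadequate with more polymerase. That explanation is unproven and the pattern comes from one system, so I will pilot all four recipes in replicate, with reporters alone and together and total DNA constant.

I will choose a recipe whose mixed-well firefly reproducibly clears background with room to measure inhibition. My signal estimate will come from those counts, because a fold change in R does not predict brightness.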